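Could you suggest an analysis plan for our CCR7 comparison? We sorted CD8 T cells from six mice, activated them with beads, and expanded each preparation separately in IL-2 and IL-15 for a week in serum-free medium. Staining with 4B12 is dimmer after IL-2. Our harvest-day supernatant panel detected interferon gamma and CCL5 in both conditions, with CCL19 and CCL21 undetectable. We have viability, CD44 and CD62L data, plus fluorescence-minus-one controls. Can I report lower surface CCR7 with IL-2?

Neither CCR7 ligand is detectable in your cultures, and these sorted cells have spent a week away from lymph node stroma. You can read the staining in the ordinary way.

Trouble arises when one group comes from chemokine-rich surroundings, such as an inflamed node. Bound ligand, particularly CCL19, can reduce 4B12 binding and make surface receptor seem absent. Such samples call for paired aliquots stained with and without a brief acid wash. Support for that effect is narrow and labs disagree, so check it by loading cells with CCL19 on ice if you move to fresh tissue. Your present cultures give you no reason to strip them, so proceed as follows.

1. Confirm that both conditions shared the same antibody concentration, cell number, staining time, temperature and cytometer settings.
2. Apply compensation, then gate on live, single CD8 T cells.
3. For each culture, subtract the median fluorescence of its fluorescence-minus-one control from its CCR7 median. Use each condition's own background, because cell size and autofluorescence can differ between the cytokines.
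4. Inspect the histograms. If there are two peaks, also report the percentage of positive cells, since a median alone describes a mixture poorly.
5. Repeat the comparison within matched CD44 and CD62L subsets to see whether the difference reflects a change in subset proportions.
6. Calculate the IL-2 minus IL-15 difference for each mouse. Plot the six pairs and give the mean difference with its confidence interval, using a paired test if you need one.

If the difference holds, report lower surface CCR7 after expansion in IL-2. A claim about transcription or migration would need its own measurement.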